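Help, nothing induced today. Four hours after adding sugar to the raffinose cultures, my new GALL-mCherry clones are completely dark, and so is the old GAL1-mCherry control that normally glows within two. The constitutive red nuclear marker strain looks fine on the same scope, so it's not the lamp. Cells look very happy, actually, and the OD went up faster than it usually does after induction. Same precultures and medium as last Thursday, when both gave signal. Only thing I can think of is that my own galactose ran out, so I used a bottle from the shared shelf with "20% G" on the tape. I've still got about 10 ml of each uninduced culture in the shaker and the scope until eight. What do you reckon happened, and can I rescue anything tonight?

That "G" was almost certainly glucose, which represses both promoters and explains the faster growth. You can still rescue tonight.

1. Borrow clearly labelled galactose, or dissolve 2 g to a final 10 ml with gentle warming and filter it.
2. Keep 2 ml of each uninduced culture as a negative control. Dilute the rest to about OD 0.3 in warm raffinose medium if dense, then add one ninth volume of 20% galactose.
3. Image at two hours and again just before eight. GALL is weaker, so dim clones need not be failures if GAL1 glows.

Skip washing the dark cultures, since glucose repression lingers for hours. Set up raffinose overnights from the leftovers as a backup, and check that bottle with a glucose strip if you have one.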